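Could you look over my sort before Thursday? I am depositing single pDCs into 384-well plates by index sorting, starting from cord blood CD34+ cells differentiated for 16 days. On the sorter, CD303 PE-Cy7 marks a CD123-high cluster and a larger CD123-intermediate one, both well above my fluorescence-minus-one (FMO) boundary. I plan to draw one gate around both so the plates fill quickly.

That gate could fill most wells with CD303-negative cells. CD123-intermediate cells can bind the antibody nonspecifically, probably through CD64, even after conventional Fc blocking. Your FMO lacks the antibody, so it cannot show this.

Before Thursday, compare your usual stain with an aliquot given purified human IgG plus TruStain FcX. Start with 2.5 µL each in 50 µL total, titrating the IgG. Incubate for 15 minutes at room temperature and stain without washing. For PE-Cy7, also try IgG plus monocyte blocker. If the intermediate signal collapses, sort only CD123-high cells retaining CD303.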